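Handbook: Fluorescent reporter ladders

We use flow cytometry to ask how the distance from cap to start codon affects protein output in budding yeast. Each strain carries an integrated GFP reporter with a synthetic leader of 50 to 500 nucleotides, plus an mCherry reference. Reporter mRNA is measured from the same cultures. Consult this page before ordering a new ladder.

Ladders are usually made by minimizing folding in one long leader and trimming it. However, selecting against pairing can enrich short cytosine-rich motifs that repress initiation. Longer rungs carry more copies, so repression passes for a length effect.

1. Ban known repressive motifs and upstream start codons before optimizing, junctions included, so that neither accumulates. Lacking a list, forbid adjacent cytosines, an untested shortcut that removes the implicated motifs.
2. Fix roughly the first 45 nucleotides and the start context, adding length between them, to keep recruitment and start recognition comparable.
3. Select for low pairing and diverse short subsequences. Check each rung within its whole mRNA, since leaders can pair downstream.
4. Tabulate motifs, composition and adenine-rich tracts by length. Those tracts can hide a cost.
5. Include an independently designed rung to expose quirks and a cap-distal hairpin to test scanning dependence.
6. Confirm transcript starts and divide fluorescence by mRNA to isolate translation.

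Expect roughly a twofold decline, though this benchmark rests on one reporter. If yours is much steeper, redesign suspect segments at unchanged length.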